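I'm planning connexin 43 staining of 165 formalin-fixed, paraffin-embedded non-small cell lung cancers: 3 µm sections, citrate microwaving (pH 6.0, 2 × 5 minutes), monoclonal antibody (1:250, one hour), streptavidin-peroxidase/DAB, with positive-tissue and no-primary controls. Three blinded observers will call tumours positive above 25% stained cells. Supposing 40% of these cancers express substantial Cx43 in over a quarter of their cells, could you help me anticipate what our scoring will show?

Let's start with 40% of 165, which gives us 66 expressing tumours, and ask what could move cases across the cutoff.

Our positive tissue may have been fixed differently from the tumours, so its staining doesn't guarantee equal retrieval in every block. To drop from 40% to 30%, though, we would have to miss a quarter of the true positives. With substantial expression, thin sections, citrate retrieval and amplified detection, losing a few borderline cases is more likely.

In the other direction, retrieval can expose endogenous biotin, which varies between tissues. We would see that, along with residual peroxidase, in no-primary sections of the tumours themselves, so it is unlikely to pass as widespread Cx43 staining.

Stromal and endothelial cells also express real Cx43, and counting them would be a shared error that three observers wouldn't cancel. However, we can normally distinguish them from carcinoma on a counterstained section, and a few misidentified cells will rarely carry a tumour past 25%.

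So we should expect about 40% positive, roughly 66 positive and 99 negative, with disagreements concentrated near the threshold. We should count tumour cells only and note whether staining is membranous or cytoplasmic, since positivity alone doesn't establish functional gap junctions.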